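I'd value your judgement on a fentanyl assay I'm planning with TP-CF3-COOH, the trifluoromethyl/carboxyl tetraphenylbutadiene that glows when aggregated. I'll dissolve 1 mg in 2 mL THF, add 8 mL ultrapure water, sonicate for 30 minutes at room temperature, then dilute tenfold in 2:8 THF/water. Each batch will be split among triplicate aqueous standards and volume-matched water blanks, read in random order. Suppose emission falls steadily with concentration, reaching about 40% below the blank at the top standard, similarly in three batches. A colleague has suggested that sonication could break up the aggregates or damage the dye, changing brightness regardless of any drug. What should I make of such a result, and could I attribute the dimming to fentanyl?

What I notice first is that the sonication happens before each batch is split, and before any drug is added. Thirty minutes in a bath could certainly alter aggregate size, warm the mixture or perhaps degrade a little dye, but the standards and blanks all inherit the same treated material. That could change the starting brightness or sensitivity of a batch. To create a false concentration response, it would have to affect the aliquots in proportion to the fentanyl they later receive, and it has no way to do that.

Could the aggregates keep settling or reorganising afterwards? They might, but reading in random order turns such drift into scatter, and it would hardly line up with concentration in three separate batches. The water added with the standards also shifts the solvent composition, which these dyes are sensitive to, but your volume-matched blanks undergo the same shift and dilution.

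So yes, I would attribute the dimming to the added fentanyl. A steady fall to about 40% below the blank, repeated across three preparations, is a reproducible, concentration-dependent turn-off response, and your colleague's suggestion doesn't account for it. Keep the sonication as it is, express each reading relative to the blank from its own batch, and use those ratios to build your calibration curve over the range tested.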